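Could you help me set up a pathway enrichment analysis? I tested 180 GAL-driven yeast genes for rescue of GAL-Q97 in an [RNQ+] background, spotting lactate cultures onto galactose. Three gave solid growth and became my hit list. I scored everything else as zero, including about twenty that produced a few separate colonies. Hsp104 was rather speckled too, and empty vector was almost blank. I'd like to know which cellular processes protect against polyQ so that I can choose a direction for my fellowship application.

Rebuild the hit list first, because the speckled Hsp104 control suggests that your zeros include real suppressors. Q97 aggregates within hours, leaving a gene induced alongside it little time to work. Your enrichment could therefore miss whole pathways that act slowly.

1. Count colonies on the existing photographs. An excess over empty vector that recurs across independent transformants supports suppression, probably through gradual loss of Rnq1 seeds.
2. Pilot an overnight preculture in selective 2% galactose beside direct spotting. Evidence for this comes from few genes, so check that Hsp104 becomes uniform while empty vector remains inhibited, adjusting the duration if necessary.
3. Retest all 180 that way, using fresh transformants from one stock, equal densities and tenfold dilutions. Call hits from reproducible, even growth beyond preinduced empty vector.
4. Retransform the hits and verify Q97 expression to exclude unrelated escapers.
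5. Run enrichment on confirmed hits, with the 180 tested genes as background.

Before proposing a mechanism, compare soluble and pelleted Rnq1. A pathway that removes seeds need not protect cells that retain them.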